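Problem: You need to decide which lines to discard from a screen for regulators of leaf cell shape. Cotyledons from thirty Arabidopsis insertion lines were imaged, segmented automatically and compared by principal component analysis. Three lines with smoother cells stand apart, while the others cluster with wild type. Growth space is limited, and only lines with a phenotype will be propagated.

These scores come only from successfully segmented cells. Software can lose large, highly lobed ones, making more-lobed lines look normal while smoother lines still separate. Before discarding anything, draw a diagonal across each image and, blind to genotype, trace every complete, in-focus cell it touches. Compare area, circularity and solidity with wild type, using plants as replicates. Prefer these measurements if missed cells are more lobed or the methods disagree. Call a line normal only when the traced confidence interval excludes a meaningful change. Evidence for this bias is limited, so inspect your own outline overlays.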